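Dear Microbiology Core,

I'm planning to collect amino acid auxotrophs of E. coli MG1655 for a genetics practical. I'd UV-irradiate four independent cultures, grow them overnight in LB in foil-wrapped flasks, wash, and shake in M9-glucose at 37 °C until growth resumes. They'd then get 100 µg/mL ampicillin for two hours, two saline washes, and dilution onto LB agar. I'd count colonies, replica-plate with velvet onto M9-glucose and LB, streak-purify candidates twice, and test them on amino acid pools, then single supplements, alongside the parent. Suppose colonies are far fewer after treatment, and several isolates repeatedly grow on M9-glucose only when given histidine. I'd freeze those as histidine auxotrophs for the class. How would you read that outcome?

Ampicillin enrichment works when the parent grows in minimal medium and lyses, while mutants stop growing and survive. MG1655 suits this well, since it is ampicillin-sensitive, grows as dispersed cells and needs no amino acids in M9-glucose. Its mild pyrimidine limitation slows growth somewhat, but not enough to protect it from the drug.

Nutrients carried over from LB could keep auxotrophs growing and expose them to killing. Washing and waiting for growth to resume in M9 address this by letting mutants exhaust their reserves while prototrophs become vulnerable. Lysing cells can also feed mutants, but the two-hour exposure limits that, and it would reduce yield without creating false auxotrophs. Earlier in the procedure, the foil limits photoreactivation, and overnight growth allows mutations to segregate and existing enzymes to dilute out.

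The fall in colony count is consistent with killing, although it does not establish enrichment alone, because persisters survive too. Those would grow on the M9 replicas and be discarded. A failed velvet transfer or mixed colony would be very unlikely to give repeated histidine-dependent growth after two purifications, and the parent shows that the unsupplemented medium supports growth.

Isolates from the same flask may be siblings, and UV may have introduced other mutations. These points would matter for counting independent mutations or assigning a particular gene, but neither is being claimed. Occasional revertants are possible, though a badly unstable isolate would probably have shown itself during repeated testing.

The isolates are very likely to be true histidine auxotrophs, most probably with defects in the his operon. The risk of misidentification is low because the conclusion rests on direct growth tests of purified strains, regardless of how efficient the enrichment was. They can be frozen for the class as planned.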